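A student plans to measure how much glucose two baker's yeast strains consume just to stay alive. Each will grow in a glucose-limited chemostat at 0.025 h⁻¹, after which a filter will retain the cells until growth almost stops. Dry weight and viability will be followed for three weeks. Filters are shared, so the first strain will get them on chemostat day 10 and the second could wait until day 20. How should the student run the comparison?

**1. Most people would allow five volume changes and then switch whenever a filter is free. Why is that not enough?**

Volume changes equal dilution rate multiplied by time, so five take 200 hours here, and both strains qualify. But that rule describes replacement of the medium. It does not guarantee that the cells have stopped changing. In a protein-secreting Δflo8 strain of Komagataella phaffii, limited by glucose at the same dilution rate, 18 chemostat days instead of 12 nearly doubles maintenance in the following retentostat. Viability and biomass yield also drop, although both durations satisfy the rule.

**2. Does that mean the second baker's yeast strain will show double the maintenance?**

No such prediction follows, because the effect is not established in baker's yeast. The student cannot assume the wait is harmless either. As planned, strain and culture history change together, so an effect of waiting would be credited to the strain. Holding both for 20 days would make the histories equal, but could leave both with high maintenance.

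**3. What should the student do?**

The student should choose one chemostat duration, ending soon after steady state is confirmed, and count back from each filter booking to set the inoculation date. Here that means starting the second strain ten days later. Any run that misses its date is analyzed separately.

If long waits cannot be avoided, the student should test them:

- Set up replicate cultures for the longest expected wait and for a prompt switch.
- Inoculate from one cell bank on staggered dates, so that both groups switch on the same day with the same medium lot.
- Follow retentostat viability, and fit maintenance from the accumulation of viable biomass.
- Judge the gap between groups against the spread between replicates.

Since moving an inoculation costs almost nothing, the student should do that and give both strains the same short chemostat.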